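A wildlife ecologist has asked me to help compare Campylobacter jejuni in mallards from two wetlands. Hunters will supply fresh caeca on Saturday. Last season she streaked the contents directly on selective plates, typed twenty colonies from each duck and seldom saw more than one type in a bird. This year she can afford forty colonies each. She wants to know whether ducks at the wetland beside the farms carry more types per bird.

I would spend that money differently. Forty picks describe the discrete colonies more precisely, but a type can flourish on a plate while contributing hardly any of them. Chicken caeca can look uniform by picking even when the picked type is outnumbered. I don't know whether ducks behave likewise, and the poultry evidence is itself limited, so I will build in a check.

On Saturday I'll mix each sample, freeze half and plate the rest. Once she has her twenty isolates, I'll scrape off all the growth, merged patches too. DNA from the scrapings and the bead-beaten contents, diluted against inhibition, will go for deep porA amplicon sequencing with blanks and a mock mixture. I'll clean the exact variants, confirm that rarefaction flattens and compare wetlands at equal depth, staying wary of rare variants.

Direct reads will supply diversity and abundance, while scrapings will show culturability. If an unpicked type has read share p and (1 − p)^20 is minuscule, the methods disagree systematically. Last season's ducks cannot be counted as single-type carriers.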